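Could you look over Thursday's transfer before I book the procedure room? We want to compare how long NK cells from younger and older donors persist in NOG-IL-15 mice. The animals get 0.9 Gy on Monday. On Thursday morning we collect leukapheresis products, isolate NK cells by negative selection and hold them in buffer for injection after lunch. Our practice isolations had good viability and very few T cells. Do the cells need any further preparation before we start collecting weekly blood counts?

Persistence counts arise as injected NK cells survive and divide on the human IL-15 that these mice make. Each bleed samples the circulating share of that population, so it reflects the donor, the dose and the condition of the cells at injection.

That condition needs special attention after expansion on feeders with IL-15 and IL-21. Such highly activated cells can release IFN-γ and cause marked weight loss in irradiated recipients within a day or two. Washing them and culturing them without cytokines for the last two to four days can prevent this.

Your cells go from donor to mouse on the same day, with no stimulation. They have no culture-induced activation to recover from, and days without cytokines would only cost you cells. Go ahead on Thursday.

Check viability and residual CD3⁺ cells, wash, and give every mouse the same viable dose intravenously. Spread the donor age groups across cages. Record baseline and daily weights under your approved endpoints. Measure human CD45⁺CD56⁺ cells weekly with counting beads, and treat the donor as the unit when comparing ages.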